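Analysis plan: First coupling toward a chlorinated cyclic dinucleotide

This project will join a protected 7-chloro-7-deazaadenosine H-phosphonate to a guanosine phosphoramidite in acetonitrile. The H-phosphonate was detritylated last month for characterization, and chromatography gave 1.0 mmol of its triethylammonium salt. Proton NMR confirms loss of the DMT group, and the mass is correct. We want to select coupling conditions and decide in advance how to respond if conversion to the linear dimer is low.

Our default route will pass the salt through dichloroacetic acid and pyridine again. Omitting these steps seems economical with the DMT already removed, but the column has left a salt form that may dissolve very little in acetonitrile. The treatment can restore useful solubility and also leaves pyridinium dichloroacetate, the presumed activator.

1. We will verify from the earlier detritylation records that the remaining protecting groups survive the acid.
2. The salt will be stirred in dichloromethane (12 mL) with water (0.18 mL) and 6% dichloroacetic acid in dichloromethane (a further 12 mL) for 10 minutes.
3. Pyridine (1.46 mL, about 18 mmol) will be added and the volatiles removed. Anhydrous acetonitrile will be added and evaporated three times.
4. The residue will be used as it stands, because washing or another column could strip out the pyridinium salt or bring back the original counterion.
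5. Anhydrous acetonitrile (2.5 mL) will be added. Work will continue only when the residue has dissolved.
6. The amidite (1.3 mmol) will be introduced in acetonitrile to give about 10 mL overall. Coupling will run for 10 minutes at room temperature with no separate activator.
7. An aliquot will be examined by phosphorus NMR for phosphite triester at roughly 140 ppm and intact H-phosphonate at roughly 0–6 ppm.
8. Oxidation with tert-butyl hydroperoxide (3 mmol, 30 minutes) will precede the routine quench, detritylation and ring closure.

Low conversion accompanied by solid will be handled first as a solubility failure. We will postpone any activator screen, since extra pyridinium trifluoroacetate or ethylthiotetrazole cannot be expected to rescue undissolved starting material.

The basis for this choice is qualitative, and the dissolved species has not been identified. We will consider omitting the treatment only if the untreated salt dissolves readily at 0.1 M in dry acetonitrile and performs as well in small side-by-side couplings.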